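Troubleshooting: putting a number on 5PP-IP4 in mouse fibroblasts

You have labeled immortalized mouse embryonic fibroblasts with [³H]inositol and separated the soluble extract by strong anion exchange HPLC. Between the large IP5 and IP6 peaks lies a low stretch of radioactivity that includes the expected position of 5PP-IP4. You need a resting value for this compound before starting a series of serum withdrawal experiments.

Find out how much of the signal depends on IP6 kinases (IP6Ks), which make 5PP-IP4 from I(1,3,4,5,6)P5. Another species appears to co-elute, so counting the whole peak gives too high a value. Discarding the peak is also wrong, because most of it can be IP6K-dependent even at rest.

1. Obtain matched fibroblasts lacking both IP6K1 and IP6K2, since either single knockout retains IP7. Confirm that IP6K3, IP7 and IP8 are undetectable.
2. Label these cells alongside wild type for about five days in inositol-free medium with dialyzed serum. Extract with cold 1 M perchloric acid.
3. Prepare two standards with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 plus an ATP-regenerating system gives 5PP-IP4. Labeled IP6 plus ADP gives I(2,3,4,5,6)P5.
4. Collect fractions narrow enough to integrate the two positions separately. Take the most care here. The earlier peak, I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5, can rise in the knockout and conceal the fall in 5PP-IP4 if they are pooled.
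5. Divide each peak's counts by the lipid counts, then by the same experiment's wild-type value. Perform at least three repeats.
6. Call the knockout-to-wild-type ratio at the 5PP-IP4 position R. Report 1 − R as the estimated IP6K-dependent share. This will be too low if the contaminant rises in the knockout.

Expect a steep fall that stops above baseline. Record the remnant as unidentified, since it does not by itself show surviving kinase activity.

To check the assignment, block turnover with 10 mM sodium fluoride for one hour and run extracts on a polyacrylamide gel. Wild type should accumulate 5-IP7, IP8 and probable 5PP-IP4. The knockout should accumulate only the slower-migrating 1-IP7, which PPIP5Ks make. DIPP phosphatase digestion could also test the remnant for a pyrophosphate.

These expectations rest on one human line and one separation method, so determine R for your own fibroblasts and gradient.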